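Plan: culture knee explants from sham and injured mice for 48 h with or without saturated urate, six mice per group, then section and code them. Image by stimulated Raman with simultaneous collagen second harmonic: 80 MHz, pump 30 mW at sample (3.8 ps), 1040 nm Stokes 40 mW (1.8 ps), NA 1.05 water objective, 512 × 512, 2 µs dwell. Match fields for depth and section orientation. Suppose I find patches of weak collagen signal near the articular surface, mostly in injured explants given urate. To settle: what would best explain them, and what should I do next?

What does a dark patch mean in this tissue? Second harmonic imaging is easiest to interpret in tendon, where thick, aligned type I fibrils add their signals coherently. Cartilage has finer type II fibrils whose direction changes with depth, so brightness reports organisation and orientation as well as amount. The naturally dimmer transitional zone could resemble a lesion, but I have matched depth and section orientation. Normal architecture would have to differ systematically between groups to produce my pattern, which seems unlikely. Fraying after injury could dim the signal without removing collagen, but that would still be a real structural change.

The method also assumes a fairly transparent sample. Urate crystals could scatter light, alter its polarisation or displace matrix, particularly on a roughened surface. Shadowing would need substantial deposits at the patches, and should dim the Raman signal too. Merely saturated urate and thin sections make that less likely as the whole explanation, and I can check it in the same fields.

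Could I be burning the patches in? My pulses carry about 0.4 and 0.5 nJ, with peak powers of roughly 100 and 280 W. With a 2 µs dwell, these are ordinary conditions for hydrated, unpigmented tissue, and neither collagen nor urate absorbs appreciably in the near infrared. Damage is unlikely, especially if patches appear in the first frame and stay the same size.

My best explanation is therefore real, local disruption of superficial collagen in injured cartilage, aggravated by urate. I would next map urate at its Raman band near 630 cm⁻¹, alongside the protein signal, to see whether deposits coincide with the patches. I would then rotate the excitation polarisation and stain adjacent sections with collagen-hybridising peptide or a cleavage-neoepitope antibody. Those checks would distinguish rearranged fibrils from degraded ones before I claimed collagen loss.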